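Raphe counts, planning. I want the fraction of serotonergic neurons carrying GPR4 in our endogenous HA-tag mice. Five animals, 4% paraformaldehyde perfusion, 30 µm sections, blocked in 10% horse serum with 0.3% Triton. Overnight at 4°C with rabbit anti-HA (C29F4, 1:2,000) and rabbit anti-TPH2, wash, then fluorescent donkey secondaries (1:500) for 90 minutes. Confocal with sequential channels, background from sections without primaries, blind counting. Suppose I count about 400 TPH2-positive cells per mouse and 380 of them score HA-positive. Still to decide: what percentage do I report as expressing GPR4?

The count gives 380/400, or 95%, but its meaning depends on each channel following a different primary. Both primaries are rabbit IgG, so any donkey anti-rabbit secondary binds both. Two anti-rabbit colours would each label both antibodies, while a secondary against another species would label neither.

The amounts offer no escape. A 1:500 secondary is roughly 2 to 4 µg/ml, ample to label accessible primary over 90 minutes. TPH2 is an abundant enzyme, whereas an endogenous receptor is probably scarcer by roughly a hundredfold or more. Bound anti-TPH2 should therefore dominate both channels, making nearly every serotonergic neuron appear HA-positive even with no GPR4. The 20 negatives could simply be dim cells. Sequential scanning cannot separate dyes attached to the same target, and sections without primaries will look clean.

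Anti-HA might also bind native brain proteins. However, it would have to label most serotonergic cell bodies to explain this count, which is unlikely for this monoclonal at 1:2,000 and minor beside the shared-species signal.

No percentage should be reported from this staining, because about 95% is expected whatever the true fraction. Keep the rabbit anti-HA, switch to a goat or sheep anti-TPH2, and use cross-adsorbed donkey secondaries. Include a section with anti-TPH2 alone plus both secondaries, and set the HA threshold on fully stained untagged littermates. Then report the fraction per mouse from the new counts.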